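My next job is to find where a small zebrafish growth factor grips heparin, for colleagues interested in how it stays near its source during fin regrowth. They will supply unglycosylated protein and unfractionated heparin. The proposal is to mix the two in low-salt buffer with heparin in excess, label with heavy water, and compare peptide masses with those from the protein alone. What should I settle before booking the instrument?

The heparin dose needs most of my attention. With a small protein, long chains and little salt, even a one-to-one mixture can look protected from end to end and yield few usable peptides. Each chain probably carries several proteins. Those complexes might aggregate during labeling.

I'll reverse the proposed excess and begin at five growth factor molecules per chain, expecting sharper localization and fuller coverage than at two. To get heparin in mg/mL, I multiply protein micromolarity by chain mass in kDa and divide by 5000. I want a 30-second label to catch early protection.

Experience with this differs across labs, so I need to see how the fish protein behaves. I'll run replicates without heparin and at 5:1, 2:1 and 1:1, comparing coverage and uptake. Another sample will get the highest dose only at the quench. If that one suffers, removing heparin ahead of digestion may help.

Unless 1:1 gives me a discrete patch with good coverage, I'll build the main run around 5:1.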